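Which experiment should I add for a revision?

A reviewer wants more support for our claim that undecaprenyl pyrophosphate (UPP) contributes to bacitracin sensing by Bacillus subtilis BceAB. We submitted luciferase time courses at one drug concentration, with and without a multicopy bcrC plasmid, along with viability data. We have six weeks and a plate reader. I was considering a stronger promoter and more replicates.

Best answer: Measure whether the half-maximal dose (EC50) moves for bacitracin but stays fixed for a drug with a different target. That contrast is the evidence you lack. BcrC overproduction can dampen output by half or so, for unrelated drugs too, without harming growth or viability. More replicates would only measure that ambiguous drop more precisely.

Spend the time on a bcrC deletion and its complement, as letting UPP accumulate may work better than removing it. Challenge your strains with subinhibitory gradients of bacitracin and mersacidin, including zero, and take luminescence per OD at about 30 minutes. Run a PsdAB reporter with nisin alongside.

After comparing unscaled plateaus, convert each curve to a percentage of its own span. Fit y = 100/(1 + (EC50/dose)^h), where h describes steepness, and test common against individual EC50 values with an extra sum-of-squares F test. A parallel leftward shift confined to bacitracin supports UPP dependence, although it cannot prove binding.

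Not every lab sees the same behavior, so confirm the pattern in your own background before rewriting the claim.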